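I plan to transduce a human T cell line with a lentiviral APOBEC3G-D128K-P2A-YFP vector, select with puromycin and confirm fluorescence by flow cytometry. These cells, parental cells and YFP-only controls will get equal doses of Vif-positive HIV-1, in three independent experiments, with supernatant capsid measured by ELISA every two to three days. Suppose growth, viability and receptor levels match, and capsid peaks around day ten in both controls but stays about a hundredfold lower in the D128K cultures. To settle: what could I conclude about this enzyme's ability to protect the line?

P2A leaves about twenty extra residues on the enzyme's C terminus, which could in principle alter its packaging or activity. However, packaging depends mainly on the N-terminal domain, and APOBEC3G generally tolerates C-terminal tags. Any impairment would also tend to weaken protection. To explain your result, the peptide would have to create a hundredfold antiviral effect of its own in healthy cells, which is implausible.

The enzyme can also enter your lentiviral vector particles during production and mutate the transgene, so some fluorescent, puromycin-resistant cells might carry defective copies. Again, that would make you underestimate protection, and such cells are evidently too few to sustain normal viral spread. Matched growth, viability and receptor levels, together with the YFP control, deal with the main alternative explanations.

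You could conclude that expressing APOBEC3G-D128K strongly protects this line against spreading infection by this Vif-positive HIV-1, reducing capsid output about a hundredfold at the dose and over the period tested. That fits the enzyme escaping Vif-mediated degradation, entering progeny virions and impairing their next round of infection. The protection is therefore expected at the level of the culture, since individual cells should still be infectable by the original inoculum. Attributing the benefit specifically to D128K would require wild-type APOBEC3G at matched expression, and durability beyond your sampling period remains untested, but neither is needed for the conclusion that this construct protects the line.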